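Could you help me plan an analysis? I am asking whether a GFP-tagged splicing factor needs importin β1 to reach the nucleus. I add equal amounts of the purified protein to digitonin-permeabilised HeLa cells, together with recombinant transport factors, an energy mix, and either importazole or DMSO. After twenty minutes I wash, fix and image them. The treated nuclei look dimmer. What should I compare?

Compare background-subtracted nuclear fluorescence directly, dividing drug by DMSO in each of three independent experiments. Provided the nuclei still exclude a large dextran, a consistent reduction supports importin β1 dependence.

Dimmer nuclei can mislead when living cells make the cargo from a transfected plasmid, because importazole may lower its overall abundance within hours. That effect varies between labs, so check whole lysates if you move to transfection. Here you pipette the same amount of finished protein into each reaction, so there is no expression to suppress and no correction to make.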